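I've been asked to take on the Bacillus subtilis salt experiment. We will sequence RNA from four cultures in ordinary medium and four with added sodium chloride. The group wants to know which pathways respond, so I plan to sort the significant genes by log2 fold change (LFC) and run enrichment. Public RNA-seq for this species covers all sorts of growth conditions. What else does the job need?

Habitually variable genes show bigger changes. That tilts enrichment in Mycobacterium tuberculosis, so I should check here. From the public data, I'll estimate plasticity: each gene's log-expression standard deviation, corrected for its mean. If it correlates positively with |LFC| among my significant genes, I'll fit log10|LFC| against log10(plasticity) by LOESS, separately by direction. My score will be sign(LFC) × (10^e + 10^m), with residual e and that direction's mean fit m. It isn't known to be more accurate, so I'll report enrichment both ways, confirm gained pathways independently and keep lost ones under consideration.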